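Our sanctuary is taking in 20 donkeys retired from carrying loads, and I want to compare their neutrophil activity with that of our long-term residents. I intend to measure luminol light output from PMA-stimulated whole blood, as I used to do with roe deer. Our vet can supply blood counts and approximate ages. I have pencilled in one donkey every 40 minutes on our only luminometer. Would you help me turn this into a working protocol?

Hold off on those bookings until you know when donkey blood peaks. Deer reach their maximum in about 10–15 minutes, whereas horse whole blood takes around 50–60 minutes with 0.9 µM PMA at 37.5 °C. If donkeys resemble horses, a 40-minute slot will close while the light is still increasing, and a delayed burst will be scored as a feeble one.

The horse figure is itself provisional and may owe something to the protocol. It is a reason to look for a late peak in donkeys, but you will have to establish their timing yourself.

Begin with a few animals from each group. Have neutrophils counted in each draw, and set up the reactions within 30 minutes. Mix 90 µl of 10⁻⁴ M luminol with 10 µl of heparinized blood and 10 µl of 10⁻⁵ M PMA, and make an unstimulated twin using buffer for the last addition. Hold both in darkness at 37.5 °C and measure them every 5 minutes for no less than 90 minutes.

Plot the values as they arrive, and carry on longer whenever the maximum is among the latest points. Then choose one duration for all the donkeys that includes a clear fall in the slowest animal. Revisit it if the temperature or PMA concentration changes. Tubes can wait in a covered heating block between readings, so staggered starts will let several donkeys share the instrument.

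Settle the statistics before the main collection. Divide light by neutrophil count, because newcomers may simply have different cell numbers. Compare the complete curves using a mixed model containing group, time and their interaction, with a random intercept per donkey and autoregressive errors. Check by BIC whether age improves it. Keep peak and area as secondary results, since they carry similar information, and describe any difference as one in neutrophil response, because this assay alone cannot show that stress caused it.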